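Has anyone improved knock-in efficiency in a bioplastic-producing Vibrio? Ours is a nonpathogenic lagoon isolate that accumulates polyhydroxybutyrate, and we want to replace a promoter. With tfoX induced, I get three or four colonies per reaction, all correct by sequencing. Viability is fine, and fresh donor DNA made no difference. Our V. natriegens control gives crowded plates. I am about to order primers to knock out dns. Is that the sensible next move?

Try adding qstR to your plasmid first. Several genes that import and integrate DNA need QstR as well as TfoX, and some isolates apparently make too little of it. Sparing the donor from Dns would not turn those genes on. Rare, correct colonies make yours a good candidate.

Clone qstR directly after tfoX under the same inducible promoter. Run that beside tfoX alone and empty vector in both strains, with replicates and 300 ng of donor carrying each strain's own 3 kb flanks. Compare resistant colonies per viable cell on a log axis. Two orders of magnitude is possible for your isolate, though too few strains have been examined to promise it. Your control probably won't improve much.

If it stays poor, check a LuxR-responsive reporter in dense culture. Low output makes luxO deletion worth trying, provided growth and polymer yield hold up. Next, check whether competence transcripts rise on induction. If they do, investigate Dns, which could still matter. If most don't, switch isolates.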